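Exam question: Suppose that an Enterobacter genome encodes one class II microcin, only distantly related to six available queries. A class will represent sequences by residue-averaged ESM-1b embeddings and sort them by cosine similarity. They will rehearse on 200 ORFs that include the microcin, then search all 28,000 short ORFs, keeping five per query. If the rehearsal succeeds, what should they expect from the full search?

Model answer: The pool grows 140-fold while the number of places stays fixed. A target's score does not change as a pool expands, but its rank can only hold or worsen. A measure that separates it imperfectly from the background can therefore look excellent in a small trial.

Cosine may be such a measure here. It disregards vector length, and the full genome offers many more unrelated ORFs that might point in a similar direction. This mechanism is unconfirmed, but the microcin can drop out of all six shortlists. The class could then declare it absent, trusting a rehearsal that never tested the difficult condition.

They should sort by Manhattan distance, adding the absolute differences between coordinates, or by Euclidean distance. The vectors must stay unscaled, because Euclidean distance between unit vectors gives the cosine order again. Either distance is more likely to recover the target, although laboratories report mixed outcomes. To check, they should repeat the rehearsal against all 28,000 ORFs with each metric, and keep one that places the microcin in the top five.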